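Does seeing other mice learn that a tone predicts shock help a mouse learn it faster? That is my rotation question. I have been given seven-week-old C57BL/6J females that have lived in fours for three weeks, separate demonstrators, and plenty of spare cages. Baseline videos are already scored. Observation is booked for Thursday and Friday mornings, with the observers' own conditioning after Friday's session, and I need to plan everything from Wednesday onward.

Those foursomes should stay together. Splitting them on Wednesday might make them keener to watch, but isolation starting even 24 hours ahead weakens later fear acquisition in observers of this strain. I will move each group intact to a clean cage on Wednesday and reunite it after Thursday's session. On Friday, each mouse will wait alone for only about 15 minutes before conditioning. The evidence is slim and comes from mixed-sex cages, so confirming it in my females would mean crossing housing with observation and testing the interaction.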